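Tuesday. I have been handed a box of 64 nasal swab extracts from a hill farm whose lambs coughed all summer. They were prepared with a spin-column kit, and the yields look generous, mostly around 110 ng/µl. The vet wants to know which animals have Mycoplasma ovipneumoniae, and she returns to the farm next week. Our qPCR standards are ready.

My instinct is to load them neat for maximum sensitivity, but columns can leave nasal extracts inhibitory enough to erase the signal. Diluting tenfold costs only about 3.3 cycles and could multiply my positives severalfold. I'll run all 64 neat and at 1:10, accepting specific amplification in either well. If dilution rescues none and delays positives by about 3.3 cycles, neat will do. Even with dilution I could miss most carriers, so I'll ask her for nasopharyngeal swabs next week. They bring more target with less background DNA and inhibition.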